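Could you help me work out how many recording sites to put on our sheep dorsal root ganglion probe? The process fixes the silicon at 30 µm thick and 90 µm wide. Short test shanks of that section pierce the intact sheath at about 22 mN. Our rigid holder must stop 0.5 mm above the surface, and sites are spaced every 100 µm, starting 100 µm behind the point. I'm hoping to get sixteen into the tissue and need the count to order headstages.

A quick pinned-tip calculation would allow 5.6 mm of shank and wrongly approve all sixteen sites. On a rounded, shifting ganglion, the point can move sideways, cutting the buckling load as much as eightfold.

First find the length with K = 2: L = (π/2)√(EI/F). With I = wt³/12 and E = 169 GPa, that is about 1.96 mm. Next add your margin; doubling F leaves 1.39 mm. Subtracting holder clearance leaves 0.89 mm, so plan on eight sites. Sixteen would need a stiffer section. Confirm insertion in fresh ganglia before ordering.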